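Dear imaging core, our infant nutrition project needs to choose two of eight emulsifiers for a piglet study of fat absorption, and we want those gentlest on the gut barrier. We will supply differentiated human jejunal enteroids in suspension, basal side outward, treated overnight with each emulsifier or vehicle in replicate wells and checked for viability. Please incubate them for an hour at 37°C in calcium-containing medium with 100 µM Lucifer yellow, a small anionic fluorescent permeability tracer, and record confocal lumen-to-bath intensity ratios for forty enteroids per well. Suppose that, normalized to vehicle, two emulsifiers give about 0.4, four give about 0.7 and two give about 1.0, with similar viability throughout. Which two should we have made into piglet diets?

The usual reading is that less luminal dye means a tighter barrier, which would favor the emulsifiers at 0.4. Yet a harmless compound should resemble vehicle. Here six of eight apparently improve on untreated epithelium and none worsens it, an odd result for surface-active agents. Intact enteroids in calcium should also largely exclude a paracellular tracer, leaving little signal to reduce by 60%.

Cell death does not explain this, since viability is similar and damage should admit more dye. Random variation is unlikely with forty enteroids per well and replicate wells. Uniform quenching would cancel in the ratio, and trapping in micelles is unattractive for so hydrophilic a dye. Dilution by secreted fluid is possible, but would require considerable swelling and would hardly indicate gentleness.

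A route through the cells fits better. Lucifer yellow is an organic anion, and it is known to be carried by probenecid-sensitive transporters in various cells. Differentiated jejunum has apical efflux pumps such as MRP2 and BCRP, which in basal-out enteroids point into the lumen. An hour at 37°C could therefore allow uptake from the bath and active secretion into that small closed space, although labs have had mixed results on whether this happens in enteroids. Several emulsifiers are known to inhibit intestinal efflux pumps at nonlethal concentrations.

On that reading, much of the vehicle signal reflects healthy transport, and 0.4 marks the strongest interference. If the dye is concentrated above bath level, leakier junctions could even lower the ratio by letting it escape. This mechanism is likely enough to undermine the ranking, though it is not established. A value of 1.0 could also conceal reduced secretion offset by increased leak.

The two emulsifiers at about 1.0 are the provisional choice. Before diets are manufactured, all eight should be reimaged with 4 kDa fluorescent dextran, which these pumps do not carry, alongside vehicle and an EGTA-opened positive control. If that pair excludes dextran as well as vehicle does, it should go to the piglets; otherwise, the dextran ranking should decide.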